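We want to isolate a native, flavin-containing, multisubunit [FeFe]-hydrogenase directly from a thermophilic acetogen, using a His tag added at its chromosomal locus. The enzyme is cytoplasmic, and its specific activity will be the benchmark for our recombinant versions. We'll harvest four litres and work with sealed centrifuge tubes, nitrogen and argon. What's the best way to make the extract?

Incomplete maturation is the familiar hydrogenase worry, but the native host brings its own assembly machinery.

What remains is that your reference material must itself survive extraction. Being correctly made doesn't protect a protein afterwards, and capturing it by a tag says nothing about whether it still functions. A damaged benchmark would make poor recombinant preparations look excellent.

Detergent lysis is attractive for closed-tube work, yet a four-subunit hydrogenase made in E. coli can lose nearly all its activity during a B-PER preparation and still purify. Whether that reflects detergent, oxidation or escaping cofactor is an open question. With your different host and enzyme, treat it as a risk to test.

I'd begin with sonication in Tris buffer at pH 7.5 containing 1 mM DTT and 2 mM FMN, using about 10 mL per litre harvested. Saturate it with nitrogen and keep argon over the sample, which is enough to recover the recombinant complex active. Try 20% amplitude with 5-second pulses and rests, below 10 °C, and follow protein release, since your cells may be tougher. Accept detergent only if a split pellet, with identical additives, gives comparable activity per milligram by both methods. Finally, confirm that your resin withstands dithionite, and compare buffers with and without it, freshly added, before fixing the benchmark.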